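How do you know that you measured the same thing twice? In growing minipigs, brain sites labelled through a hole in the skull can seem to vanish months later. The label may be fine: skull and brain have shifted, leaving the outer sites under bone.

In ancient dental plaque, a gum bacterium can seem to have acquired virulence genes recently. Older samples are simply richer in a misidentified sister species that lacks them. Each time, a substitution passes for a transformation.

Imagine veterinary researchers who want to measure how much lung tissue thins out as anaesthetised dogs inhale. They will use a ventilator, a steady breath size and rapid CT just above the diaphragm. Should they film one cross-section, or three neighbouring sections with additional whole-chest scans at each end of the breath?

A cross-section resembles the hole in the skull, and lung sliding in from nearer the head resembles the sister species, counted under another's name.

In pigs, that incoming lung can be denser, by about 3 Hounsfield units (CT's density scale) per millimetre towards the lung roots. It masks some of the fall on inhaling, so the observed drop is conservative. Laboratories' findings conflict, and dogs need their own check.

The second design provides it. Measure the headward rise in density across the three sections during inhalation, and align the whole-chest scans to find the tailward travel. Multiply the two, and subtract that from the inhaled-minus-exhaled change. Treat the result as provisional until it agrees with tissue tracked between the whole-chest scans.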